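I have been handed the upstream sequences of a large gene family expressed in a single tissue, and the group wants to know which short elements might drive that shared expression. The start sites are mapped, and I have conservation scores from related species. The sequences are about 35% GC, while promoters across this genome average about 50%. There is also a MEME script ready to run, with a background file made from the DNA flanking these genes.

That file could cost me real motifs. It expects AT-rich words everywhere, so a modestly enriched AT-rich binding site may never surface. I will run the search twice, changing only the background: once with the flanks and once with all the species' promoters. Either run can miss something, so I will pool the candidates. Some may merely reflect composition, which I will address afterwards by testing enrichment over dinucleotide-preserving shuffles, concentration near start sites, and conservation. Support for this comes from one gene family, so I should check that established motifs turn up.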